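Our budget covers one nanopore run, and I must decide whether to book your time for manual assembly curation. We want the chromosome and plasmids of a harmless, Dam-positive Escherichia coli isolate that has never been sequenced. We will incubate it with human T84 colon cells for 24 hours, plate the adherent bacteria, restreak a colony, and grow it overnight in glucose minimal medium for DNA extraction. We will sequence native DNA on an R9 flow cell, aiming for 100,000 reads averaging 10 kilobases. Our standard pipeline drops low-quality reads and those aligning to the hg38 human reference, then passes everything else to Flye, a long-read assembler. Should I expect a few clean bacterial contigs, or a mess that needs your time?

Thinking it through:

A yield of 100,000 reads averaging 10 kilobases is one gigabase, or about 200-fold coverage of a five-megabase genome. Even losing half leaves plenty. The main repeats, ribosomal operons of about five kilobases and shorter insertion sequences, will be spanned by many reads, so Flye should be able to place them.

The T84 cells could contribute human DNA, and any that escaped the hg38 filter might assemble into stray contigs. But we plate the bacteria, restreak one colony and grow it in minimal medium. Human cells cannot multiply through those steps, and their residual DNA is diluted enormously, so essentially none should reach the flow cell. Restreaking also makes the culture nearly clonal, removing the threat of a mixed assembly.

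The human filter could itself discard bacterial reads through chance matches. However, E. coli and human DNA share very little close nucleotide similarity, and opening a gap would require losing nearly every read across a locus. Occasional spurious matches will not do that at our depth.

Native DNA retains Dam methylation, which shifts the pore current and can cause systematic R9 basecalling errors. Its four-base target occurs roughly once every 256 bases, but the errors are local and affect only some sites. Overlaps thousands of bases long already tolerate several percent error, so methylation should not break contigs. Like homopolymer errors, it may leave small consensus mistakes, which manual work on the assembly structure would not fix. Overnight growth in minimal medium is also unlikely to distort coverage much, since slowly growing or stationary cells have little excess DNA near the replication origin.

We should expect a few clean bacterial contigs, most likely one circular chromosome plus plasmids. An unsequenced isolate can always hold an unusually long repeat, but nothing here points to one, so we can proceed with good confidence and without booking manual curation.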